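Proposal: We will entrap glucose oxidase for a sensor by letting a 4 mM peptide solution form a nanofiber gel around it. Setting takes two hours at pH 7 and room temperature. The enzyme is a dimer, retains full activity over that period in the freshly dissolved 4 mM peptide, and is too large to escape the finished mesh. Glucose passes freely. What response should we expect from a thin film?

Review: Forming a matrix around a catalyst exposes it to the matrix's free components, which may be less innocent than the final product. Some dipeptide monomers, for instance, inhibit RubisCO even though their nanotubes do little to it, so growing the tubes around that enzyme sacrifices much of its activity.

Such a loss requires a monomer that inhibits the enzyme concerned. This oxidase stays fully active in fresh peptide at the working concentration, for the whole setting time. Co-assembly is appropriate under those conditions, and provides the entrapment that the sensor needs.

I expect an active film whose response rises with glucose before levelling off. Mix enzyme and peptide, allow the two hours, and calibrate against glucose standards as usual.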